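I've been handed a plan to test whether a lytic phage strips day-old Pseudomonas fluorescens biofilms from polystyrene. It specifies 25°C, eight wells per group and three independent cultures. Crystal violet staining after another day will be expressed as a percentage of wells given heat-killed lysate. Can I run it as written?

Everything will be measured against something assumed to do nothing. But disabling one activity can leave others, and whatever a control does gets credited, in reverse, to the treatment. I remember that CLR03, the "inactive" version of the compound CLR01, harms serum-starved fibroblasts at doses where the active one doesn't, making real inhibition look weak.

My inactive version is the cooked lysate. If it thickens the film, my error will flatter the treatment: even a useless phage would seem to remove biomass.

Heated phage stock can increase biofilm in Shewanella, for unknown reasons. Findings elsewhere are mixed, so for Pseudomonas this is only a suspicion, which I can check on the same plate. I'll add eight wells given an equal volume of plain medium, and use their blank-corrected mean as the denominator for each culture. Heated lysate gets its own bar on the graph. I'll claim removal only if the live-phage wells fall below the medium wells.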